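Dear student,

A marmoset's sperm can glow although PCR finds no fluorescence gene in them. It can happen when he has a transgenic littermate, with whom he exchanged blood stem cells in the womb. Possibly the sibling's immune cells leave protein on his sperm. A breeder choosing by glow could pick the wrong father, because a gene's product can turn up without the gene.

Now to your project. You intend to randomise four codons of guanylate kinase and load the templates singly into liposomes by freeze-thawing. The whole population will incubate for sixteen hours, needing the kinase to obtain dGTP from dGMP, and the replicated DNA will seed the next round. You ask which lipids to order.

You are also choosing parents by a trait, and wherever a trait can be acquired from a neighbour, some of those chosen will have nothing useful to pass on. Your active liposomes are the transgenic littermates, and replication is the glow. The route differs, of course. In standard phospholipid liposomes it is probably nucleotide leakage, charge notwithstanding, that lets inactive templates amplify and crowd the next round.

The breeder can genotype each candidate, but you don't yet know which sequences are good, so you must limit the sharing itself. Order cholesterol and use it at 30 mol%, with DOPC at 35, DOPE at 25.2, DOPG at 8.4 and cardiolipin at 1.4. This should reduce cross-feeding without abolishing it, though how much it helps your library over sixteen hours is unknown.

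Before committing your library, make separate active and inactive batches. Incubate each alone and in an equal mixture prepared after the final thaw, with DNase outside. Then use specific qPCR to see how much the inactive template gains from having producers nearby.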